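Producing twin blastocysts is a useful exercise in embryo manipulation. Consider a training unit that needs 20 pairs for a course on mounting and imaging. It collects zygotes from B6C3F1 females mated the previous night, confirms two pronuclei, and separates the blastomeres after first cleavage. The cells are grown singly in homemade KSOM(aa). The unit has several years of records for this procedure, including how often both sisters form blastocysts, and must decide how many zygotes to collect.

The deciding question is whether the records describe the embryos to be grown. They can mislead when the blastomeres come from parthenotes, which can largely fail after separation in KSOM(aa) that supports intact parthenotes and split fertilized embryos. Such work should begin with a comparison of commercial single-step human IVF media. Here the embryos come from matings, and KSOM(aa) is adequate for obtaining blastocysts from their halves. The unit can keep its medium and plan from its records.

First, extract four fractions. Let a be the fraction of zygotes reaching the 2-cell stage, s the fraction of pairs surviving separation, q the fraction of those giving two blastocysts, and r the fraction of pairs recovered through imaging. Use a lower confidence bound for q.

Second, collect 20/(a × s × q × r) zygotes. If, for illustration, the four fractions multiply to one half, 40 zygotes are required.

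Third, separate and culture the cells as usual, since the records apply to the established conditions. A suitable routine is to split within five hours of first cleavage and place each cell in 75 µL in a round-bottomed 96-well plate. Culture then runs for 72 hours at 37°C under 6% CO₂ in air, without oil or medium changes.

Fourth, record how many pairs give two, one or no blastocysts, and check that the yield matches past experience.

Fifth, if the class counts lineages, stain for NANOG (epiblast), SOX17 (primitive endoderm) and CDX2 (trophectoderm). For each, divide the higher sister's count by the lower. Ratios of about two for epiblast and near one for trophectoderm are ordinary. Compare them with random binomial partitioning, because small counts exaggerate ratios, and report zeros separately.

These blastocysts may contain fewer cells than those grown in clinical media, but that does not affect their use for practice in mounting and imaging.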